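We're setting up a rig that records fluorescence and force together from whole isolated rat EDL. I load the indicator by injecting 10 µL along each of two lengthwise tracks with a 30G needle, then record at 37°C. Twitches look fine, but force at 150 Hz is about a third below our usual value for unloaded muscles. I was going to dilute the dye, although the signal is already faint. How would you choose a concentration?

A freshly injected EDL can be expected to lose about 30% of its maximal force from two lengthwise 30G passes alone. That is much more than the needle's diameter suggests, and it shows mainly at high frequencies, so your readings could occur with a harmless dye.

Keep the concentration for now. Prepare untreated, needle-only, vehicle and dye muscles with matched timing and illumination, using identical tracks in the last three groups. Compare specific force at 100–200 Hz. Each group's difference from the one before it gives the cost of puncture, fluid and dye, respectively.

Expect needle-only and saline vehicle muscles to sit together near 0.7 times untreated force. That estimate has a narrow evidence base, so use your own ratio once you have it. Dilute the indicator only if dye muscles fall below vehicle. If vehicle falls well below needle-only, examine the solvent and volume. If all three agree, try one track or shorter tracks, and check that the dye still spreads through your recording field.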